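Can a calculation pass its own checks and still mislabel something? Chemists classify rings in excited hydrocarbons by calculated magnetic shielding. One popular method makes small fused-ring triplets look more antiaromatic than a fuller treatment does, for unknown reasons, even when its diagnostics look good. Checks made inside a method leave the choice of method untested.

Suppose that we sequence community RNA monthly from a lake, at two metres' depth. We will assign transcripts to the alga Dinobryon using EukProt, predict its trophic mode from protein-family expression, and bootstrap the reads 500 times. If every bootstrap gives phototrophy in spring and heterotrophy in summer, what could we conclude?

All 500 bootstraps inherit one analytical choice, so their agreement omits whatever uncertainty it contributes. The database corresponds to the chemist's method, and the bootstrap to the diagnostics. The switch could look certain while belonging to that reference alone.

In coastal dinoflagellates, the binning database can decide whether a seasonal switch appears, probably because genes missing from the reference look unexpressed. For Dinobryon this is a suspicion, and unlike the chemists we have no preferred method to consult.

Bin again with PhyloDB at identical settings, after checking that it covers the alga. Within each bin, compare monthly expression of photosynthesis and carbon fixation with digestion, fatty acid degradation and autophagy. Report a predicted switch only if both databases give it and the pathways fit. Otherwise, call it unresolved.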